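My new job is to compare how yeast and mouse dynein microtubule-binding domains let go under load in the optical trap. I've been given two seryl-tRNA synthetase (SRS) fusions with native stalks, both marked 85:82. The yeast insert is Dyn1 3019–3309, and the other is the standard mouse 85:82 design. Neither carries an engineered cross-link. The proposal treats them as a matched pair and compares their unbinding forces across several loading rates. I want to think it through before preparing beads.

The comparison depends on both stalks having the same helix alignment, because that register controls binding. A name wouldn't settle this. Yeast 3015–3309 has also been called 85:82, although its four additional residues make it the weak 89:82 form. Pairing that with mouse 85:82 could make a register difference look like a species difference.

My insert starts at 3019, however. It is the true yeast equivalent of the mouse design, and the two detach at similar forces. The proposal is right to treat them as matched.

Do I need a disulfide? Linking K3077C to A3250C would bring the yeast fusion to full strong binding, but that isn't my question. Adding it to one member would spoil the match. Moving the yeast domain onto SRS's own coiled coil would also introduce a difference, by removing its native stalk.

So the work is routine:

1. I'll purify both proteins the same way and attach them to beads by the same linkage.

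2. I'll dilute each until the binding events come from single molecules, and run beads without fusion to check for sticking.

3. I'll use one microtubule preparation, buffer and temperature, alternating the proteins within each session.

4. I'll calibrate the trap, determine microtubule polarity, and apply the same loading rates to both.

5. I'll record the force at each detachment, keeping the two pulling directions separate.

6. I'll compare force distributions at each loading rate, estimating uncertainty across beads and preparations.

In the methods I'll give the residue boundaries and state that neither protein was cross-linked, so readers know exactly what was compared. Both constructs can go onto beads as supplied.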